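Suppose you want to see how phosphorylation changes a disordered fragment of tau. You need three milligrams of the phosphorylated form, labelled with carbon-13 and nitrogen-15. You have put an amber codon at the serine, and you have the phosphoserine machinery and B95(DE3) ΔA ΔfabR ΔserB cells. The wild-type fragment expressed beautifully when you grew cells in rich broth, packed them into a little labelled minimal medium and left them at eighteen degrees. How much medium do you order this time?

Before ordering, ask what happens to a ribosome waiting at that amber codon. These cells have no release factor 1 to end the chain. If phosphoserine doesn't arrive, a near-cognate tRNA supplies something else. Repeat your wild-type recipe and you can get a splendid yield with nine molecules in ten lacking phosphate. Phosphatase inhibitors won't help, because it was never there.

So here is what matters most: grow the cells thin, in complete labelled medium, and keep them warm.

Pick about ten fresh cotransformants into 25 mL of buffered, glucose-rich, non-inducing medium, with modest selection, say 50 micrograms per mL ampicillin and 14 of chloramphenicol. Grow overnight at 37 degrees to an OD600 between three and eight. Dilute a hundredfold into labelled Celtone complete, 100 mL per 500 mL baffled flask. That is your entire medium, and it provides the serine this strain needs. Shake at 200 rpm and 37 degrees. Never concentrate the cells. At 0.6 to 0.8, add one millimolar IPTG. Stay at 37 unless solubility pushes you towards 25.

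Rehearse this in the unlabelled medium at 25, 30 and 37 degrees, harvesting after several hours and overnight. Purify, and run a Phos-tag gel alongside wild type. Divide the shifted band's intensity by that of both bands together. Let that fraction choose your conditions, with yield second. You can hope for 80 to 90 percent, though the evidence is slim and your site may behave differently.

Now you can order. Divide the mass you need by yield per litre times phosphorylated fraction times recovery from any further separation. If those were ten milligrams per litre, 0.8 and 0.75, you would need half a litre.

Finally, check the labelled batch by Phos-tag and mass spectrometry. Serine, 80 daltons down, points to phosphate loss, while glutamine points to misreading. If the leftovers confuse your spectra, try ion exchange.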